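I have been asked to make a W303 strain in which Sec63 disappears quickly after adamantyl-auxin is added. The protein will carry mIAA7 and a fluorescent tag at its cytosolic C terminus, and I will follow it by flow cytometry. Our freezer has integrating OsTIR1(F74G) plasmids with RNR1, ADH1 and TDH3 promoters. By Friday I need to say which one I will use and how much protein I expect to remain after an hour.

Most people would grab TDH3 to get as much receptor as possible. But ADH1 already makes enough, and overshooting can cost me protein before treatment and leave more afterwards. I will integrate the ADH1 version. If Sec63 behaves like other fairly abundant membrane proteins, about 10% should remain at 30 minutes and under 5% at 60. That benchmark rests on few targets, so I will check with 0.5 µM adamantyl-auxin, dividing background-subtracted signal by its starting value. If it stalls above 10%, I will compare RNR1 before considering more receptor.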